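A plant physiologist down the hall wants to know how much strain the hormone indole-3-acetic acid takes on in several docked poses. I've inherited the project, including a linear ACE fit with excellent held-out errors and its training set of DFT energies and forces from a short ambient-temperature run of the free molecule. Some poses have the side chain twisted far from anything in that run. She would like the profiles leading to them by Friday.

Before scanning anything, I need to see what was subtracted from the energies. If it was the training mean, I'm refitting.

It is tempting to think that a constant cancels in a strain energy. It would if I shifted the finished surface, but shifting the targets changes the fitted coefficients. ACE interactions die away with distance, so a centered model believes that the hormone has no net binding. An unfamiliar twist can then run downhill, and I'd report a strained pose as favorable. The held-out errors can't reassure me, because centering tends to improve them a little.

My plan is to run each element as a lone atom, in its ground spin state, with the inherited DFT settings. I'll freeze the one-body terms at these E0 values and train on forces and E_total − ΣE0, summing over every atom. There must be no further centering and no adjustable offset. If the code handles the subtraction, it gets raw energies.

This practice rests on little direct evidence and doesn't guarantee barrier heights, so I'll run DFT along the most twisted profile before sending her numbers.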